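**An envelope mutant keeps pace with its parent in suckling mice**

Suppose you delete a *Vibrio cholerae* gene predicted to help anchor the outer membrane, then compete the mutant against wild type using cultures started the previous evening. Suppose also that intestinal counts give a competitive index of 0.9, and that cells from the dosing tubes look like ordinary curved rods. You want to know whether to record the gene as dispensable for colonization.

**What to rule out:** The overnight inoculum could be concealing a defect. A *V. cholerae* envelope mutant can colonize infant mice almost normally when dosed in stationary phase, yet trail wild type about 50-fold when dosed during exponential growth. Your microscopy does not exclude this, since cells that are long, wide and branched while growing can look normal in stationary phase. More mice given the same preparation would only sharpen the stationary-phase estimate.

**What to do:** Run the competition with two groups of mice, one for each phase.

1. Grow the mutant and a lacZ-negative wild type separately in LB at 37°C, preparing an overnight culture and a fresh culture of each.
2. Harvest the fresh cultures at an OD600 of about 0.2 to 0.3. This is the step that matters most, because these cells must be actively growing.
3. Dilute the fresh cultures 1:100 in LB and the overnight cultures 1:1,000.
4. Combine mutant and wild type 1:1 within each phase. Plate both mixtures so that each has its own input ratio.
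5. Gavage each mouse with 50 μl of its group's mixture.
6. After 24 hours, homogenize the small intestines and plate dilutions on X-gal agar. Count blue mutant and white wild-type colonies.
7. Divide each mouse's ratio of mutant to wild type by the matching input ratio.
8. Report a geometric mean for each phase and compare the groups with a Mann-Whitney U test.

**What to record:** A clearly lower exponential-phase index means that the overnight inoculum hid a colonization defect. The value of 0.9 still stands for stationary-phase dosing, so enter it under that heading. Leave the gene off your dispensable list unless the exponential-phase group also comes out near 1.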